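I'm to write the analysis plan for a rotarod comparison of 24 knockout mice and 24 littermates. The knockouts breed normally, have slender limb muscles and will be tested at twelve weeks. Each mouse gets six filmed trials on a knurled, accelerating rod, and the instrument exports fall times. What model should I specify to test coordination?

Before choosing a model, I should ask what else raises the outcome. If another trait contributes, the group richer in it wins, whatever statistics I use. Brain waves with more fine structure look faster on coarse electrode grids, probably through averaging, even with identical analysis.

Here, sturdier littermates could collect extra seconds by hanging on and circling with the rod. I'd then blame the knockouts' coordination unfairly. Yet cutting the data at the first circuit could remove a true phenotype.

I'll have every video scored for first passive rotation, rotation count and fall. I'll model total time, walking time, remaining time and counts by genotype and sex, with trials as repeated measures. The walking and remaining differences sum to the total difference, and I'll invoke coordination only for the walking share.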